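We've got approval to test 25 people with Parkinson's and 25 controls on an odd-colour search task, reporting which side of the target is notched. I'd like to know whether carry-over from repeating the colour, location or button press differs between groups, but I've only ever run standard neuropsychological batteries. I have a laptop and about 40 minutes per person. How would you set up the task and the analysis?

I'd build a priming of pop-out task in PsychoPy. Show three diamonds equally spaced around fixation, one red among green or vice versa, each notched left or right. Use three fixed positions and randomise colour, position and notch independently. Leave the display up until response (maximum 4 seconds), with 800 ms between trials. Run 30 practice trials, then eight blocks of 60, about 25 minutes with breaks.

Use two large buttons, one per hand. Screen colour vision, acuity and cognition, test patients at a consistent point in their medication cycle, and record motor severity and the worse side.

Drop each block's first trial, errors, post-error trials and RTs under 200 ms. Fit a mixed model to log RT, since general slowing inflates millisecond effects. Include colour, location and response repetition, their pairwise interactions, and each term's interaction with group, with random repetition slopes by participant. The three group-by-repetition terms are your main tests. More simply, compare each person's repeat versus switch differences in log RT using Holm-corrected t-tests. Check accuracy too.

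With 25 per group you can reliably detect only large differences (d around 0.8), so report confidence intervals. Button repetition also means notch repetition here, so it isn't purely motor. Pilot with two or three patients, enlarging the notch until accuracy exceeds 90%.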